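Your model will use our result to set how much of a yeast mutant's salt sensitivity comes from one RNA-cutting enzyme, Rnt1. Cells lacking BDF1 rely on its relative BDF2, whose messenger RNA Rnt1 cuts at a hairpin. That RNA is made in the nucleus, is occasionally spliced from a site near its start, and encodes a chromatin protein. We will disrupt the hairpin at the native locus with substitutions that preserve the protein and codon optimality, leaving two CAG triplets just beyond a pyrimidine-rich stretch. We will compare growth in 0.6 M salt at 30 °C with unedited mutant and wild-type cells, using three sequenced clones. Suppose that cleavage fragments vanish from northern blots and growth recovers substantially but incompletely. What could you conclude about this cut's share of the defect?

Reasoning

Vanishing fragments would suggest that Rnt1 has stopped cutting, but does the spared RNA actually become Bdf2 protein? The remaining growth defect can only be assigned to other causes if the edit removes cleavage without imposing a cost of its own.

Could translation suffer? The protein and codon optimality are preserved, and loosening a hairpin should hardly obstruct ribosomes, so I can dismiss that. Stray mutations are unlikely to explain agreement among three sequenced clones. Rnt1's other substrates should be processed as before, since the enzyme is untouched.

What else can happen before the message leaves the nucleus? It is occasionally spliced, so it already has a working donor near its start. A CAG after a pyrimidine-rich stretch resembles a splice acceptor, and the edit leaves two of them in RNA that is no longer paired. Structure can hide acceptors, so opening it could make them available. Yeast splicing also needs a suitable branch point upstream, which I cannot establish from this description. If there is one, more transcripts could lose a large piece of coding sequence and be degraded or yield useless protein. The edit would then have partly exchanged one route of loss for another.

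Would the planned measurements notice? Spliced products need not resemble the Rnt1 fragments and may decay too quickly to show on a northern blot. All three clones would share the problem. Missing fragments with incomplete rescue is therefore what I would expect both if cleavage explains only part of the defect and if it explains nearly everything but splicing limits recovery.

I would conclude that the cut probably contributes substantially, but enter the recovered fraction only as a provisional lower bound. Extra splicing is a credible risk, though far from certain. Before fixing the share, I would repeat the growth comparison with a synonymous hairpin disruption lacking those acceptor motifs, and check both alleles under salt for spliced and intact message by RT-PCR spanning the donor and edited region.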